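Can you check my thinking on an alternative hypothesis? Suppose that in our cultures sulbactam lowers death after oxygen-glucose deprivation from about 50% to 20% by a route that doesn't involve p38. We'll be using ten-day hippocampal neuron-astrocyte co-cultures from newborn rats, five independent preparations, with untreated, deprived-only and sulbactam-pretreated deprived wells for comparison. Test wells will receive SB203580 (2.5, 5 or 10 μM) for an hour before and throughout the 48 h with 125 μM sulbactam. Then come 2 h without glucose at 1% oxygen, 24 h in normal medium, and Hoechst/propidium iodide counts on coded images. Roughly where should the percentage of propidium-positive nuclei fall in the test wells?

Let's start with the 30 percentage points that sulbactam saves. If that route doesn't involve p38, blocking p38 leaves it intact, so we need some other action of the treatment to move the count.

Could 49 hours of SB203580 kill neurons by itself? It does affect other kinases at 10 μM, but 2.5–10 μM is an ordinary working range that neural cultures generally tolerate, and ours have astrocyte support. To take us from 20% back to 50%, it would have to kill 30 of every 80 cells that would otherwise survive, nearly 40%. A few extra points at the top dose are plausible, but toxicity on that scale is unlikely.

Then we have the solvent, presumably DMSO. A typical 10–20 mM stock gives us 0.05–0.1% at the highest dose, well below the levels usually needed for substantial injury. The medium changes and staining can also stress or dislodge cells, but our sulbactam comparison wells get the same handling, so that is already included in their 20%.

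We could also be pushed the other way, because p38 contributes to ischaemic death and inhibiting it can protect. However, this inhibitor is reversible, and we remove it when we switch to glucose-free medium. It should be largely absent during both the insult and the recovery, so any lingering benefit is probably small.

We should therefore expect roughly 20% propidium-positive nuclei at all three inhibitor concentrations, close to sulbactam alone and well below the 50% in deprived-only wells, with little dose trend. A clear climb towards 50% would count against the p38-independent hypothesis, and inhibitor-only wells, with and without deprivation, would then let us check that it really reflected lost protection.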